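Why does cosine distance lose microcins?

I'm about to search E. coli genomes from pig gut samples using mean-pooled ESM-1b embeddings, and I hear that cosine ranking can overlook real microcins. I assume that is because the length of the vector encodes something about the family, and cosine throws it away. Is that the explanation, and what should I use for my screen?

Best answer: Cosine can indeed leave a microcin outside the top five whichever other microcin you query with, but the cause is unknown. Discarded length is one possibility, alongside quirks of particular targets or of how cosine is calculated. You can act without settling that. Sort by Manhattan distance, Σ|qᵢ − xᵢ|, or Euclidean distance, keeping the vectors unnormalized. Labs have had mixed results, so try your pipeline on whole genomes with known microcins, excluding self-matches. If those rank in the top five, run your screen. Otherwise, troubleshoot before calling any isolate negative.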